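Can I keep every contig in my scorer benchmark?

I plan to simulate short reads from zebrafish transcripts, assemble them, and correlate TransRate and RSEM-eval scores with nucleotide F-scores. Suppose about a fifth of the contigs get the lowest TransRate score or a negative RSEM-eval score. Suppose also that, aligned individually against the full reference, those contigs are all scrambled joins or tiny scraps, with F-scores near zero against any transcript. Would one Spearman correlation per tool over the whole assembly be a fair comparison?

Yes, it would. The time to worry is when the bottom-scored group has mixed accuracy. In transcriptomes assembled from simulated short reads, well-built contigs can land there beside bad ones, and including them all can hurt one scorer enough to reverse the ranking. In that situation you would report the correlations both with and without the group.

Your reference alignments settle the matter. Every contig in that fifth is a poor reconstruction of whichever transcript you compare it with, so the low scores are deserved. Recognizing bad contigs is part of the job you are testing. Removing them would throw away correct calls and deny a tool credit for making them. The size of the group doesn't change that.

Calculate each tool's Spearman correlation with F-score on the same complete table. Then bootstrap the difference, drawing whole rows so that each contig keeps its two scores and its accuracy together. Mention how many contigs scored at the bottom and that the reference confirms they are inaccurate. Keep every contig, and base your comparison on the full result.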